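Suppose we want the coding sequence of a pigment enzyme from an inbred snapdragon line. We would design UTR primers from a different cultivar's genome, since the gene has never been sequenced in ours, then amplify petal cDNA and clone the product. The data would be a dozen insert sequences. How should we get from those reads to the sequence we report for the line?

The primers come from another cultivar, so this line's number of first exons is unknown. Inbreeding leaves tandem copies intact.

Suppose two forms have transcript shares p and 1 − p, and a primer pair recovers them with overall yields a and b. The first form's expected clone share is

q = ap / [ap + b(1 − p)].

More clones measure q more precisely, but q equals p only when a equals b. Changing the forward primer can change a/b, exposing the problem. This reverses the majority at PEP1 in Arabis alpina Dor, which has duplicated first exons. Snapdragon may not behave that way, but checking is cheap.

So run a separate reaction with the same cDNA and reverse primer, trying a forward primer just upstream of the start codon. Sanger-read both products backwards from a shared exon through the first codons.

If the traces are clean and identical, adopt that sequence provisionally. If they differ or show mixed peaks, clone each product, tally separately, and trace the forms to their source, for instance by sequencing the locus with about 10 kb upstream.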